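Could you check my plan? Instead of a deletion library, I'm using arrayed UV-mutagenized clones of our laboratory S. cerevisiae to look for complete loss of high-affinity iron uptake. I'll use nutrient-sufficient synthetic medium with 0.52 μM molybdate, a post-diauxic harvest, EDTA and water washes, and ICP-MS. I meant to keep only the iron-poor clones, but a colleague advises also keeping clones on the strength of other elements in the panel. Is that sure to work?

Yes, for the core defects: losing FET3, FTR1 or CTR1 raises molybdenum under your conditions, while iron can stay normal, so your original rule could discard those clones. It won't catch every relevant gene, and its yield of new mutants hasn't been measured against other screens.

Grow each clone in quadruplicate, adjust for biomass and plate, and keep those with significantly high Mo, low Fe or low Cu. Mitochondrial mutants are your main impostors. Decide on each clone from iron-chelator sensitivity, iron-regulon activity, iron or copper rescue, and supplemented versus plain glycerol growth, taken together.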